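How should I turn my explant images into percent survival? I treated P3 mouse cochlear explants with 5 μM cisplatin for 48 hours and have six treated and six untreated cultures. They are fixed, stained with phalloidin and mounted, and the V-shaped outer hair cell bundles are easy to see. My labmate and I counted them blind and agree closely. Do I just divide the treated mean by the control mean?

That ratio gives you bundles remaining, which can overestimate survival. Cisplatin can decapitate a hair cell, leaving its bundle and cuticular plate at the surface with no body beneath. You and your labmate would both count that remnant, so your agreement does not rule it out.

Unmount the explants, add an antibody against myosin VIIa, and collect stacks from the bundles down through the cell bodies. Use equal lengths at matched positions, keeping apex and base separate. Step through individual planes, because a projection can put a bundle over its neighbor's body. Count a bundle only if it has a body of its own. Tally orphaned bundles and bodies without bundles separately.

Percent intact survival is 100 × mean treated intact count / mean control intact count.

Expect a drop of a few percentage points. The evidence for that size is thin, so measure your own orphan fraction instead of subtracting a fixed amount. If you cannot restain, report "bundles remaining, percent of control" and state that it may modestly overestimate survival.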